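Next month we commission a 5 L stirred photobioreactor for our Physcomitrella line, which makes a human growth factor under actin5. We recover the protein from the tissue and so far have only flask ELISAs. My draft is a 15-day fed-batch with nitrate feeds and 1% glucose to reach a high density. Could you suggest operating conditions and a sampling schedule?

Run the reactor without glucose and evaluate auxin as the supplement. Under light, 1% glucose can remove most of an actin5-driven product within your 15 days while adding little biomass. It induces caulonema as auxin does, but with the opposite effect on protein. The evidence comes from flasks of a single line, so any reactor check needs a full-length sugar-free control.

1. Charge the vessel with Knop, microelements and 1 g/L MES at pH 5.5, plus about 100 mg dry weight of moss per litre.
2. Compare untreated runs with runs receiving 10 µM 1-naphthaleneacetic acid on day 3, then explore other dosing days. Delaying can sacrifice much of the benefit in fed-batch.
3. Assay biomass, nitrate and tissue product daily until harvest, with at least three runs per condition.
4. Judge runs by product per fresh gram times total fresh weight, since auxin can suppress growth.
5. Be ready to harvest around days 7–9, guided by your assays. Browning and nitrate depletion signal trouble, and your feeds may not prevent the decline.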